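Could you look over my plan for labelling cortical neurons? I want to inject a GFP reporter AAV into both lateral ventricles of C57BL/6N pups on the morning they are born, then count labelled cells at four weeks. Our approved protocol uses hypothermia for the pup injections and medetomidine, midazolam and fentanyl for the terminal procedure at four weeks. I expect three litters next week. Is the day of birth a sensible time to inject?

Yes, keep that date. Age becomes a barrier when the injection itself is done under medetomidine, midazolam and fentanyl. Standard doses followed by reversal kill mouse pups treated before 48 hours, even those that wake promptly, so anyone using that mixture has to wait until 48-72 hours.

Your newborns will be anaesthetised by cooling. They receive neither the mixture nor its antagonists on injection day, and they meet the anaesthetic drugs only at the terminal procedure weeks later. The first-day schedule was developed with hypothermia, so it fits your experiment.

Check that each pup is pink and has a milk spot. Cool it as your protocol specifies, with a barrier between skin and ice, and confirm the depth of anaesthesia before injecting. Hypothermia has its own welfare drawbacks, so stay within the approved cooling time. Rewarm the pup gently, return it to the dam once it is moving and breathing regularly, and carry out your usual checks on feeding and growth.

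Inject all three litters on the day of birth and collect at four weeks.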